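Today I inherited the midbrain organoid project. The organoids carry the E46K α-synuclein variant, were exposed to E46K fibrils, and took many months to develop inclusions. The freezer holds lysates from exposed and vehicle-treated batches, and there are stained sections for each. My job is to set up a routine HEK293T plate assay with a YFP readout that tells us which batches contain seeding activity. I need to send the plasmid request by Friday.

Ordinarily I would match the reporter to the seed and request E46K–YFP, but a matched reporter can miss real seeds completely. These aggregates had months to accumulate in neurons. In cells that double every day, slow growth might never outrun dilution, and I would label good batches negative.

So I want a protein that both fits the fold and assembles fast. Full-length E46K,A53T–YFP is the candidate, with E46K for fit and A53T for speed. It is the choice for E46K fibrils passaged in E46K mice, but the mechanism is unproven and organoids may behave differently. I'll request wild-type and both single mutants too.

My test material will be lysate from batches with inclusions on their sections, since responding to pure fibrils says little about responding to tissue. On day four I'll calculate total aggregate fluorescence per cell. Baselines vary between constructs, so each gets its own vehicle-lysate comparison, and the best separation wins.

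If a batch has inclusions but gives no signal, I'll suspect the reporter first. I also need to rule out residual input fibrils before trusting a positive.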